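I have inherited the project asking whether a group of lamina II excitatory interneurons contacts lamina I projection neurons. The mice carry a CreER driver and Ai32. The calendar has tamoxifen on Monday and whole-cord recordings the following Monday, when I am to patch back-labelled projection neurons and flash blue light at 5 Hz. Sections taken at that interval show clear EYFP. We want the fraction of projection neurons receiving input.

That calendar needs changing. Opsin probably keeps accumulating for weeks, so at day seven a fluorescent cell may depolarize only a few millivolts, making real connections look absent. I will book recordings at least three weeks after tamoxifen. Because that guide rests on one line, I will first patch labelled cells and count spikes from rest with 5 ms flashes at 0.1, 2 and 10 Hz. Some populations fail at 2 Hz even with lifelong expression, so mapping starts with ten flashes at 0.1 Hz, once I have seen dependable firing.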